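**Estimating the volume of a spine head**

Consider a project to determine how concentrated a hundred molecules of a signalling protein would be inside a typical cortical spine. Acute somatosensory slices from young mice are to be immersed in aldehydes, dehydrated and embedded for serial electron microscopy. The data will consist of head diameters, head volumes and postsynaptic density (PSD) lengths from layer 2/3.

Such heads measure roughly a fifth narrower than high-pressure frozen ones, so raw volumes can give nearly double the concentration. PSD lengths show no detectable difference. Whether fixed heads shrink or frozen heads are swollen remains unsettled.

Calculate once with raw values and again with head length and diameter multiplied by 1.22 and volume by 1.81, leaving PSDs alone. If the conclusion survives, report raw values. Otherwise, since laboratories' findings differ, compare fixed and frozen halves of your own tissue, and report the result both uncorrected and with your own factors.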